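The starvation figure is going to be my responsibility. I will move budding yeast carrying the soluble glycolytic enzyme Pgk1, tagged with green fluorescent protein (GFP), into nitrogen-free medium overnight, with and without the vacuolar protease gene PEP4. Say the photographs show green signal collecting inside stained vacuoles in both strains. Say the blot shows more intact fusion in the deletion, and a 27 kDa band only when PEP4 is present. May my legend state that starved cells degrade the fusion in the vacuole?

A stronger full-length band reports how much protein is present, while its location has to come from other evidence. That gap causes trouble in budding yeast lacking the phosphatase Sit4. There, PEP4 deletion greatly increases the overexpressed adaptor Aly2-GFP, but the gain is cytoplasmic and the vacuoles gather no GFP.

My enzyme is also soluble, and I am also changing nutrition, so the resemblance deserves a moment's thought. However, my photographs would already place the fusion inside the vacuole. GFP withstands the proteases there while its partner is digested, so a 27 kDa band that requires Pep4 would show breakdown following that entry. This is the ordinary pattern when autophagy carries cytoplasm into the vacuole, and I need no additional experiment to read it.

I will subtract background from both bands and plot free GFP / (free GFP + intact Pgk1-GFP) for each strain, with the photographs alongside. Given those results, my legend will say that Pgk1-GFP is delivered to the vacuole and degraded there during nitrogen starvation.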